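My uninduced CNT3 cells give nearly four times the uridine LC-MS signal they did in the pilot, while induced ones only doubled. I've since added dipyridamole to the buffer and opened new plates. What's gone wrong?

My best bet is the dipyridamole. It blocks ENT1 and ENT2, which also let uridine escape, so it can raise the control signal proportionally more than the induced one and shrink your ratio.

The mechanism is uncertain. With unlabelled uridine, LC-MS also measures the cells' own pool, which dipyridamole may trap. Stable isotope labelled uridine separates the two. Leaky CNT3 expression could also build up a signal once exit is blocked, while induced cells near a plateau. If so, use tetracycline-free serum (assuming a Tet system) and shorten uptake to the linear range, often 30 seconds to 2 minutes.

The plates are less likely, although better attachment would raise both signals. Check protein per well and normalise to it.

Run uninduced and induced cells with no inhibitor, dipyridamole, and 50 nM nitrobenzylthioinosine (NBMPR), which blocks only ENT1. Give each its own wells without added uridine, match the DMSO, and include sodium-free (NMDG) buffer and a few old-lot plates if you can. A rise that persists without substrate is endogenous, while one needing both added uridine and sodium points to leaky CNT3. If neither fits, compare internal standard areas and cell-free wells for matrix effects or poor washing.

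For a fold-change test, choose by measured ratio, probably NBMPR or no inhibitor. Recheck for each substrate, since dipyridamole can improve the ratio with gemcitabine. Keep it in the ice-cold washes only if blanks stay low. If a leak persists, use parental cells as your background, or report sodium-dependent uptake, since subtracting uninduced values would remove real CNT3 activity.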